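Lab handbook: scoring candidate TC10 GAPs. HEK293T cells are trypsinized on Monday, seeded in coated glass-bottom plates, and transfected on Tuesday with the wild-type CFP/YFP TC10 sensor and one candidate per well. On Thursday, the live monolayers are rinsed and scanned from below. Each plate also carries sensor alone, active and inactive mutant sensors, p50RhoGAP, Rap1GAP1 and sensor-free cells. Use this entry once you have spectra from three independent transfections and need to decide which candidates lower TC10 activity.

The natural first move is to compare each candidate's emission ratio with sensor alone, and here that is correct. The comparison can fail when cells are trypsinized for reading, which can itself drop the TC10 sensor to baseline and hide GAP effects. Our cells meet trypsin only at seeding and are read three days later, still attached, so score them as usual.

1. Subtract the sensor-free spectrum, because cells and plates contribute background light.
2. Calculate R as emission at 527 nm divided by emission at 475 nm, because this ratio falls as TC10 is inactivated.
3. For sensor alone, calculate (R − R_inactive)/(R_active − R_inactive) from the mutant wells. A value near one confirms that the signal has room to fall.
4. Confirm that p50RhoGAP lowers R and Rap1GAP1 does not, since this shows that the assay responds selectively.
5. Report candidates that consistently lower R across the three transfections. Describe them as reducing TC10 activity when overexpressed, because an effect in cells may be indirect.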